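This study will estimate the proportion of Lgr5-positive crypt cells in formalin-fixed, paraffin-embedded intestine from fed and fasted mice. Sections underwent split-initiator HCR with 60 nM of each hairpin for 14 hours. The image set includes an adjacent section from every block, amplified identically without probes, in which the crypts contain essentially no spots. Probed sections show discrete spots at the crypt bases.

The existing images will be analyzed without restaining. Overnight amplification at 60 nM can produce nonspecific spots in paraffin tissue, in which case trying 6 nM for the same duration is warranted. Here the matched no-probe sections received the same hairpin exposure and are blank, so there is no such background to reduce. We will exclude autofluorescent cells, count spots inside expanded nuclear boundaries, and apply one visually confirmed threshold to both groups. Positive fractions will be calculated per mouse and compared between feeding conditions.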